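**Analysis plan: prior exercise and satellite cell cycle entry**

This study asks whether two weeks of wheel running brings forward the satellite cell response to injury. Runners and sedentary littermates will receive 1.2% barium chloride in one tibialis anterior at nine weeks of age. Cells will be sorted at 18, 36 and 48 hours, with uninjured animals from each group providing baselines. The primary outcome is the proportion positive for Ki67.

Taken at face value, these proportions could attribute to the cells a slowness caused by the injection. A 50 µL dose, although acceptable for late regeneration outcomes, severely depletes satellite cells and defers their division. We will therefore fix the volume at 10 µL in both groups, anticipating that about half will still be lost. A pilot will verify this provisional expectation. At each harvest, we will report cells per muscle, that count divided by the group's uninjured baseline, and the Ki67 proportion, which will be interpreted as cycling among survivors.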